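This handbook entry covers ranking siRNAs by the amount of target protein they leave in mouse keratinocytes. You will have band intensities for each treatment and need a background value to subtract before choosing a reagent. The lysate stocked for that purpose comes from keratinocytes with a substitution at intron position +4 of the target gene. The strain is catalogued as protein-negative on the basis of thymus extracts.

1. Blot the stocked lysate beside wild-type and validated deletion keratinocytes before calling it zero. Expect some protein, because a weakened splice donor that gives a blank in thymus can still support expression in skin cells.
2. Treat a band shared with wild type but missing from the deletion as target. Subtracting it would exaggerate every knockdown.
3. Take background from the deletion, which cannot supply the target. With loading-normalized signals, the fraction remaining is (siRNA − deletion)/(control siRNA − deletion).
4. Substitute the stocked lysate only if it proves equally blank, as some splice alleles do.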